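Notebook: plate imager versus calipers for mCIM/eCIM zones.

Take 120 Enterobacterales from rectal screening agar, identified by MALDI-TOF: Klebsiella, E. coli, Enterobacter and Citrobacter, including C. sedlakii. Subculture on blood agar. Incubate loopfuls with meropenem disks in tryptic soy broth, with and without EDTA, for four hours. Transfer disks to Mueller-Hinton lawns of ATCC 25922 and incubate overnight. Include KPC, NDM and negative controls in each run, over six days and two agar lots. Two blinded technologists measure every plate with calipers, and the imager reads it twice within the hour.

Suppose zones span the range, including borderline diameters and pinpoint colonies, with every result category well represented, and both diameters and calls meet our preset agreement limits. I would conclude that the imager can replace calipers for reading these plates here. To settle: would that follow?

Plate imagers are generally built around ordinary disk diffusion, where an even lawn meets a reasonably clean zone edge, so I first want to know whether these plates look like that. The lawn is always E. coli ATCC 25922 on Mueller-Hinton agar, whichever isolate was in the broth. Mucoid Klebsiella or an unusual Citrobacter therefore does not change the growth whose edge is being measured.

The plates do differ in one respect. A disk lifted from a bacterial suspension can carry organisms with it, giving a narrow ring of growth, and pinpoint colonies may appear inside the zone. Those colonies affect the mCIM interpretation but are ignored in eCIM, so software could get the diameter right and the call wrong. However, such plates are included, along with borderline diameters, and the calls agree as well as the measurements. That also covers my worry that two small errors could combine to tip the five millimetre eCIM difference.

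Could the species mix mislead? C. sedlakii has its own chromosomal beta-lactamase, Enterobacter can overproduce AmpC, and a serine carbapenemase can hide a metallo-enzyme in the same isolate. At most, these affect whether a zone reflects the true resistance mechanism. Both reading methods still see the same zone, and the claim concerns only reading it, so genotyping would not help settle the question.

I also wonder whether agreement could come too easily, as it would if nearly every plate had either no zone or a very wide one. Here the diameters span the range and every category is well represented. Zones should change negligibly within an hour after overnight incubation, while six days and two agar lots give reasonable coverage of local variation in lawn and background.

Given the supposed results, I am fairly confident the conclusion follows, and the risk of the imager materially changing calls looks low. I would go ahead as planned and let it replace calipers for these plates in this laboratory.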